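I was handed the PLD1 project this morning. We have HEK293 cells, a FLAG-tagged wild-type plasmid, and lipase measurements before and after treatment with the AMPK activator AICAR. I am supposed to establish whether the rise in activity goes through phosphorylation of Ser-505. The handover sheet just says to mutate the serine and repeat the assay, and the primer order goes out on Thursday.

What must this mutant do? It has to lose the phosphate acceptor and still work in untreated cells. My reflex is alanine, but S505A reportedly has no basal lipase activity, and a dead enzyme's failure to respond to AICAR would tell me nothing. Glutamine cannot be phosphorylated either and is said to preserve resting activity, so I will order S505Q.

The alanine claim is thinly documented, and including S505A is a cheap way to check it. I would make both at an unfamiliar site anyway, since side-chain similarity cannot tell me which will function.

My first assay will use untreated cells only, with expression matched by FLAG blot. I will calculate (mutant − empty vector)/(wild type − empty vector), so that endogenous PLD cannot flatter a dead construct. A value near one within replicate spread passes, and a value near zero fails. If both fail, these mutants cannot answer the question.

Only then will I add AICAR, recording absolute activities and fold changes. An intact baseline with no rise would implicate the phosphate, provided AMPK still activates and the mutant's phosphorylation decreases.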